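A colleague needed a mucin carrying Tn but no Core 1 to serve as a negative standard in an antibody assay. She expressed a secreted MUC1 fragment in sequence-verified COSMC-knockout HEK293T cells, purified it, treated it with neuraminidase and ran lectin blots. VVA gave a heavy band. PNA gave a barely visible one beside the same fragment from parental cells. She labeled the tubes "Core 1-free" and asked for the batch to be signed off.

The label claims more than the blot supports. Human cells can keep a little Core 1 synthesis after losing every COSMC allele, apparently because COSMC2, a homolog long taken for a pseudogene, gives the synthase C1GALT1 weak chaperone support. An antibody that correctly detected leftover Core 1 on this standard would be scored as nonspecific.

The most useful fix is to make the same fragment in a C1GALT1 knockout of the same line. Treat all three preparations with neuraminidase, load equal amounts on one blot, and take a longer exposure than the parental band needs. Include no-lectin and galactose-competition strips, remembering that competition shows only that binding involves carbohydrate. A band stronger than the one from the synthase knockout probably reflects Core 1.

Support for this backup comes from lectin staining and does not identify the proteins affected, so this fragment needs its own check. Measuring its Core 1 content would take mass spectrometry. For now, relabel the batch "Core 1 strongly reduced" and prepare the negative standard from verified C1GALT1-knockout cells.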